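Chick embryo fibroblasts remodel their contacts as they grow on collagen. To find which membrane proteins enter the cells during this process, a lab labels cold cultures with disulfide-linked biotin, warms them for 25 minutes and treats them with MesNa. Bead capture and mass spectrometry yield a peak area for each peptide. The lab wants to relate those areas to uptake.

Measure uptake alongside never-warmed, stripped cells before interpreting any area. If fraction f enters, 1 − f stays outside, where fraction r survives stripping. Signal therefore follows f + r(1 − f), and the second term impersonates uptake. Both fractions vary, with r ranging between HeLa labs from under 0.1% to approximately 2%.

When that term matters, shrink r by coating cold, intact cells with free streptavidin, washing away the excess before lysis to protect f. Then subtract each peptide's identically processed, never-warmed value. Findings elsewhere are mixed, so test that coating removes outside signal and preserves inside signal.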